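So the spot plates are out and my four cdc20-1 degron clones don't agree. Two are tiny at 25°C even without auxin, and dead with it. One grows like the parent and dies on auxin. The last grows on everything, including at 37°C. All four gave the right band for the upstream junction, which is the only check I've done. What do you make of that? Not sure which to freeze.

Freeze the first three, with the parent-like clone as your provisional favourite. Drop the fourth, which probably carries an untagged, wild-type CDC20.

The two tiny clones agree with each other, though, and could be the correct ones, since a tag or basal TIR1 activity can further weaken a ts protein. The healthy one might have lost the mutation or gained a suppressor.

Check all three for the downstream junction and absence of the untagged locus, then sequence the mutation and tag. If the healthy clone passes and dies at 37°C, backcross it. Use it if the tagged ts segregants carrying TIR1 are uniformly healthy, whereas tiny ones reappearing suggest a suppressor.

If the real construct is sick, try OsTIR1(F74G) with 1 µM 5-Ph-IAA, or tag wild-type CDC20.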